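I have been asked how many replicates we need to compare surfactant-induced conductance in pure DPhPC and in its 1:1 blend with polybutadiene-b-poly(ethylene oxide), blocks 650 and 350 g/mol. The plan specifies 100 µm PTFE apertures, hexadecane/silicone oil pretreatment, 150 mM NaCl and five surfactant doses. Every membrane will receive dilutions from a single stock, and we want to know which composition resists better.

Most people would ask about surfactant batches, but a single stock disposes of that.

I am more interested in the fact that two compositions inherit one set-up. A condition that is comfortable for one candidate may lie outside another's range, and replication only makes the resulting bias more precise. Bacterial mutants can seem to have lost indole's protection against an antibiotic when tested only at the normal strain's dose, although another dose would protect them.

My equivalent of that dose is the oil on the aperture. If the hybrid starts out leaky, I could call it less resistant to surfactant, or size the whole experiment on scatter from bad seals.

This very hybrid is reported to leak with hexadecane/silicone oil, though it seals with hexadecane alone and pure DPhPC works with either. Why, and by how much, I don't know. Matching the pretreatment clearly won't guarantee matching baselines.

So the replicate count waits for a pilot. I'll use silicone-free chambers and films, treat every aperture with 4% v/v hexadecane in pentane, and allow two minutes for evaporation. After five to ten minutes' equilibration, I'll aim for a leak below 0.1 nS and check capacitance to exclude an oil plug. Then I'll dose several independent membranes of each kind and calculate the sample size from their scatter.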